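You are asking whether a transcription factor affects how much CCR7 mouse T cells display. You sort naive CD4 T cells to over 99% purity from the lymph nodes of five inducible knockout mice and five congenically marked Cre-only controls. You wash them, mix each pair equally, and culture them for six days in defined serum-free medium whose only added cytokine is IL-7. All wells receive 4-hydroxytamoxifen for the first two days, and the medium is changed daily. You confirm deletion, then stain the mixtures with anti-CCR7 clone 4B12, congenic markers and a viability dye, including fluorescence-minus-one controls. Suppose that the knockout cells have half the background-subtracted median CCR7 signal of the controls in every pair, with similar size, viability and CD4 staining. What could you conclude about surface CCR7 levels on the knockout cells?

Half the antibody signal means half the surface receptor only if the antibody has equal access to it on both populations. With CCR7, my main concern is ligand, because CCL19 and CCL21 can occupy the receptor, drive its internalization and alter staining, although reports are mixed on whether bound ligand itself masks it from 4B12. Cells fresh from a lymph node could carry the marks of different exposure. Mine have been washed and kept for six days without serum, added chemokine or appreciable numbers of stromal cells, with daily medium changes. Naive T cells are not a meaningful source of these ligands, and any trace would reach both genotypes in the shared well. Unequal occupancy is therefore a poor explanation.

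Staining with 4B12 is sensitive to temperature and usually works best warm. Yet each knockout population shares its tube with its control, so temperature, time and antibody concentration are identical. The fluorescence-minus-one controls account for autofluorescence and spillover from the congenic stains. They do not measure nonspecific antibody binding, but a similar amount on both populations would make the true fold reduction slightly larger than the measured one.

Could I be comparing different kinds of cell? Both began as highly pure naive cells, deletion came after sorting, and IL-7 alone maintains them without the stimulation that produces effectors. Similar size, viability and CD4 staining argue against shrinkage, death or a general loss of surface protein. Both also carry Cre and received 4-hydroxytamoxifen, so those treatments are matched. The knockout could conceivably modify the epitope itself, but nothing here suggests that, and it is too remote a possibility to justify another experiment.

A twofold difference in all five pairs is hard to attribute to handling or one unusual mouse. Whether it arises through transcription, trafficking or turnover remains open, but my question was how much receptor the cells display. I would conclude, with good confidence, that losing this factor lowers surface CCR7 on naive CD4 T cells under these culture conditions, to roughly half the control level as measured by antibody staining.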